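In explants from young post-hearing gerbils cultured in millimolar calcium, apical inner hair cells stay recordable for at least eight days but lose their fast BK current (I_K,f) by about day 5. A large, slow outward current remains, so judging by survival or total current hides the regression. On thinner evidence, the immature inward rectifier I_K1 can also return, at roughly 100 pA by day 8.

Millimolar calcium suppresses the resting transducer current, which helps maintain BK current, at least partly by depolarising the cell. Explant stress may add to the loss.

1. A workable preparation uses gerbils aged 18–24 days. Keep explants at 37 °C on collagen-coated coverslips in 100–150 µl DMEM/F12 with 10 mM HEPES, 2% or 7% serum and 10 µg/ml ampicillin.
2. To retain BK current longer, buffer this medium to about 40 µM calcium with 2.2 mM HEDTA. Permanent retention and prevention of I_K1 are not established, and low calcium may disturb synaptic release and adhesion. Alternatively, use 40 mM potassium with 1.3 mM calcium, which delays the loss less effectively.
3. Measure BK current near −25 mV, 0.7 or 1.0 ms into the step, to separate it from the slow current. Look for I_K1 with hyperpolarising steps from −64 mV.
4. To test dependence on transduction, add 50 µM d-tubocurarine to the low-calcium medium. This removes the BK benefit and produces more I_K1 than ordinary medium does. The drug also blocks nicotinic receptors and SK channels.

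Inner hair cells need continuing transduction to keep their mature potassium currents. In living mice that lose transduction, these cells also regress, over weeks, so regression is reasonably likely in other rodent explants. Do not assume the same survival, timing or rescue in other species, basal cells or older tissue. By default, include acute tissue and equally old untreated cultures as controls.

If your conclusion depends on maturity in a different preparation, measure both currents acutely and on your last culture day. If cells regress, shorten the culture or compare low calcium with high potassium, checking that your own readout is preserved.

Standard 1.3 mM calcium remains right for acute recordings of basolateral currents. Pre-hearing cells normally lack BK current and express I_K1, so that profile in them is not regression. Comparisons between treated and equally old untreated cultures in ordinary medium also remain valid, although they describe regressing cells.

Keep your usual medium if BK current persists and I_K1 stays absent. To retain BK current longer, use low calcium in gerbil explants and try it first elsewhere. Use acute tissue if culture cannot preserve the mature properties you need.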